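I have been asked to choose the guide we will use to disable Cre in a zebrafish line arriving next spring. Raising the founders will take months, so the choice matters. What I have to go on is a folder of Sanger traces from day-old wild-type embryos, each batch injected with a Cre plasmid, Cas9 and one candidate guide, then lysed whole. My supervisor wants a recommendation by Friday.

These traces arise from all the plasmid in an embryo, including cytoplasmic copies that probably never get edited. That background can bury a good guide's indels, so I cannot reject candidates yet. I will repeat the injections with twice our genomic dose of Cas9 ribonucleoprotein. At 24 hours I will homogenize the embryos cold, pellet the nuclei, and spin them twice through 1 M sucrose (5,000 × g, 8 minutes) before extracting DNA. Evidence for this is slim, so I will sequence the cytoplasmic supernatant too and see whether the nuclei show more editing.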